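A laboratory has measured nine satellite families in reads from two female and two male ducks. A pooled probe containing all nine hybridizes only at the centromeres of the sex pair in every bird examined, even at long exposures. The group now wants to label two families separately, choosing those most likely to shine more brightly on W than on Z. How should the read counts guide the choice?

Reads sample chromosomes roughly in proportion to their DNA content. Let a family occupy Z bases on each Z, W bases on W, and A bases across the autosomes. After normalization to library size, the female/male ratio is approximately

R = (A_female + Z + W)/(A_male + 2Z).

When A is large, it compresses R toward 1, and its variation among birds can imitate sex linkage. R also misses families that differ only in location. Those possibilities ordinarily justify choosing many probes without regard to bias.

Here, however, the pooled probe confines all nine families to the centromeres of the sex pair. There are no detectable autosomal arrays and no alternative arm positions to discover. Setting A to approximately zero gives

R = (Z + W)/(2Z), so W/Z = 2R − 1.

The desired contrast therefore rises directly with R. A ratio of 3, for example, implies five times as much on W as on Z.

Rank the families by R, label the top two that are plentiful enough to see, and confirm the contrast on spreads from both sexes.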